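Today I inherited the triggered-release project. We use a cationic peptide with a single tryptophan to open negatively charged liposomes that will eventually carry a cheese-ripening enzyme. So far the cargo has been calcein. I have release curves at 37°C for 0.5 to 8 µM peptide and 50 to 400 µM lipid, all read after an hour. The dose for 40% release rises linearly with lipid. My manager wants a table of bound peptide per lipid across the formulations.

A quick table built from that line could put far too much peptide on the liposomes. Its slope and intercept give apparent values, and the resulting partition coefficient K may be several times the fluorescence value. At 100 µM lipid, a K of 500,000 implies about 47% bound, whereas 100,000 implies 15%. Perhaps the gap arises because release records irreversible escape after insertion and defect formation, while fluorescence counts peptides by their surroundings. The cause is unproven and the evidence is limited, so I cannot just divide by a correction factor.

First, I will make dye-free samples covering our peptide and lipid ranges, using the concentrations during incubation, before any dilution. They get the same buffer and the same hour at 37°C.

Next, I will excite at 280 nm, collect whole emission spectra while stirring, and subtract the matching liposome blanks.

I also need a known concentration of peptide in buffer. I will fit it with one log-normal band, expecting a peak near 355 nm.

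Each sample then gets two log-normal bands. The free one keeps the reference position and width, with only its amplitude changing. The bound one can change in amplitude, position and width, so I need no fully bound standard.

Free peptide is F = reference concentration × (sample free-band amplitude/reference amplitude). With total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L. Then K = xW/F, with W = 55.3 M for water and F in molar units.

I will fill gaps in the table by interpolation, since K can move up and down with either concentration.

Finally, x must fall between zero and P/L, and the bound band should be blue-shifted, to about 330–335 nm if the tryptophan is buried. Without a shift, this approach will not work. I will also check for aggregation by dynamic light scattering at our working concentrations.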